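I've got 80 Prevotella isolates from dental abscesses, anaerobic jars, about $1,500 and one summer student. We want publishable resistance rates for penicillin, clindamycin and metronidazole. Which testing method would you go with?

I would use EUCAST disc diffusion, which has Prevotella breakpoints for all three drugs and suits a student with jars. Gradient strips for 240 tests could swallow most of your budget before you bought any plates.

Use fastidious anaerobe agar with 5% defibrinated horse blood, a McFarland 1 suspension, and discs of benzylpenicillin 1 unit, clindamycin 2 µg and metronidazole 5 µg. All three fit on one 90 mm plate. Incubate anaerobically at 35 to 37 °C for 16 to 20 hours, and repeat poorly grown plates, since longer incubation invalidates the breakpoints.

Include Bacteroides fragilis ATCC 25285 and Clostridium perfringens ATCC 13124 as controls, plus C. perfringens DSM 25589 with a metronidazole disc to check anaerobiosis. Even slight oxygen exposure can produce false metronidazole resistance. Price the strains and gas sachets first, allow about 150 plates, and spend what remains on nitrocefin and strips to confirm metronidazole resistance.

Agar dilution is better if you need MICs or many isolates won't grow overnight. It is the reference method and cheap in materials, but laborious without a multipoint inoculator.

Have the student freeze stocks and pilot ten isolates first. Publish one isolate per species per patient, with species identifications, the breakpoint version and confidence intervals, which will be up to about 11 percentage points either way.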